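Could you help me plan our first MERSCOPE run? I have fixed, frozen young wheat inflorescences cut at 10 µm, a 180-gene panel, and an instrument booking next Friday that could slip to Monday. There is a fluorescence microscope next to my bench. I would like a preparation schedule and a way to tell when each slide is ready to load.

Clear by the clock and judge by fluorescence. Animal protocols tell you to wait for transparency, but these wheat sections can give good data without reaching it, probably because cell walls survive protease and detergent. Waiting could cost you every usable slide.

Before hybridization, photograph autofluorescence at 10× in the DAPI channel and note the illumination settings. Photobleach in 70% ethanol for 3–8 hours and photograph again at those settings, going longer within that range if background stays bright.

Finish hybridization and gel embedding by Wednesday, then give the slides one day in clearing buffer with proteinase K at 47 °C. On Thursday, move them to enzyme-free clearing buffer at 37 °C. They can stay there for one to four days, which covers either booking. Visible tissue is no reason to digest again.

On the run day, recheck autofluorescence and bleach for 3 more hours if it is high. Stain with DAPI and PolyT, and load if staining worked, background has fallen and nuclei stand out. There is no established cutoff, so save your photographs to compare with the decoded results.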